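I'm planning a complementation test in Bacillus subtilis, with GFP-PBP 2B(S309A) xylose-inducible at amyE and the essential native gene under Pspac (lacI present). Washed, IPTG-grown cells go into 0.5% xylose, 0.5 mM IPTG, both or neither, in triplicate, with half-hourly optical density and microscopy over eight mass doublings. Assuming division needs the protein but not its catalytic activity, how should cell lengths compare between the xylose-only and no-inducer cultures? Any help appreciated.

The xylose-only cells should stay close to normal length, a few micrometres, while the no-inducer cells should become filaments many times longer.

Removing IPTG represses the native gene in both cultures, and growth dilutes the existing PBP 2B. With xylose, the S309A fusion replaces it and, on your assumption, supplies everything that division needs. These cells should keep forming septa, with GFP at midcell, and resemble the cultures given IPTG or both inducers, although the tag or expression level may leave them slightly longer. Without inducer, division fails while elongation continues.

Could inherited protein or Pspac leakage hide the difference? Eight doublings would dilute the starting protein about 256-fold, so filaments should appear well within your time course. Leakage would have to be enough to sustain division, which is unlikely with LacI present, and your no-inducer culture would reveal it.

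Expect similar optical densities at first, because filaments still gain mass. Length will separate the cultures earlier, with the uninduced culture later slowing and probably lysing.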